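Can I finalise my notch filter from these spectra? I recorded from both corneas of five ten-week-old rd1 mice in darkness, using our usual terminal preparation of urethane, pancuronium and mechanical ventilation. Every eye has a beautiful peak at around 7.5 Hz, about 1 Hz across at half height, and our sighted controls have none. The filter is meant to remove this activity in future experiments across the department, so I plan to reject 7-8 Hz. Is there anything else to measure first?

Measure again under ketamine/xylazine before fixing those numbers. A slow, tall, sharp peak is what urethane makes of the rd1 rhythm. Under ketamine/xylazine it lies at about 10-15 Hz, consistent with isolated retina, and is some 4 Hz wider, so your notch would miss most of it. Paralysis and ventilation do not cause the shift.

Give ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally, topping up with a tenth of the ketamine dose well before an hour passes. Leave out diazepam, which nearly abolishes the oscillation. Your rd1 mice can breathe spontaneously, so you can drop the pancuronium.

Average five-second spectra for each eye, and fit log power with an aperiodic background plus Gaussian peaks. The Gaussian mean is the centre, and the width is 2.355 standard deviations. Take the median centre across mice, and enlarge the median width to cover their spread. Expect a centre of 11-13 Hz and at least 5 Hz of bandwidth.

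Direct evidence is sparse and excludes awake mice, so leave the notch adjustable. Do not pool the new recordings with the old.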